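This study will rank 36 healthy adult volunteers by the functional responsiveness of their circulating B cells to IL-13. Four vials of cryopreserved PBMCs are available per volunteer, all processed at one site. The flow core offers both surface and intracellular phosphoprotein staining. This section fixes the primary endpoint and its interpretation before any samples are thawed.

The conventional endpoint would be STAT6 phosphorylation within half an hour. It will be secondary here, because individuals vary in their expression of IL-13Rα1-LOR1a. This truncated receptor supports phosphorylation but antagonizes the full-length chain and weakens target gene induction. Additional phospho-flow replicates would not remove that bias.

The primary endpoint will be CD23 induction. Negatively selected B cells will be cultured for 24 hours with 20 ng/mL IL-13 or medium alone. Among live CD19-positive cells, we will calculate:

Score = % CD23-positive with IL-13 − % CD23-positive in medium.

Day-zero staining will not serve as the reference, since starting CD23 is variable and declines rapidly in culture. A pilot will check dose and timing, and the dose will be reduced if positivity approaches saturation.

Volunteers will be ranked by score, with both extremes repeated from another vial. Because donor evidence for the mismatch is sparse, we will plot scores against 30-minute pSTAT6 from separate aliquots and report disagreements. Scores will not be interpreted as allergy risk.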